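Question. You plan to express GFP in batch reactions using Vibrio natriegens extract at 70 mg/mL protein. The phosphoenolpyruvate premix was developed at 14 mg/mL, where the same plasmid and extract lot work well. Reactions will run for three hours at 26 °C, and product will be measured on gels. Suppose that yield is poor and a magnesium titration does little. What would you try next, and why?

Model answer. A promoter that this organism cannot read is ruled out, because the plasmid already works in this extract. More telling is that the formulation is being used at five times the concentration for which it was developed. When ingredients interact, an optimum holds only near the conditions under which it was found, and readjusting one ingredient leaves the others untested.

In batch E. coli reactions, for reasons still uncertain, the best nucleoside triphosphate (NTP) level rises with extract concentration. The Vibrio premix may likewise supply too little, in which case one would wrongly dismiss the concentrated extract as inactive. Across species this is only a suspicion.

I would therefore try more NTPs, since two to three times the usual amount restores much of the lost E. coli yield. I would test one, two and three times the present level at both 14 and 70 mg/mL, extending toward sixfold if yield kept climbing, then retune magnesium, which nucleotides bind. If the suspicion is right, the optimum should lie higher at 70 mg/mL on separate days. Inhibition at 14 mg/mL would be no reason to withhold extra NTPs from the concentrated reaction.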